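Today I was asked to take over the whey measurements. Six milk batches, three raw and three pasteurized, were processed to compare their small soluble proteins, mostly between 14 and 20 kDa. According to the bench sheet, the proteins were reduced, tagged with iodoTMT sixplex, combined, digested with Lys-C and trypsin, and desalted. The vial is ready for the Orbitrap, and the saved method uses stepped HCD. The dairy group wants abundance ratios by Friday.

I will keep the single stepped HCD scan and take both identifications and ratios from it. Poor reporter release would worry me if I were fragmenting whole proteins, since they need much harsher collisions for quantification than for sequencing. That is when pairing 25% CID with 80% HCD earns its extra time. This sheet lists Lys-C and trypsin, however, so the vial contains peptides, which provide both kinds of ions at ordinary stepped energies. I will run the saved method, apply our normal signal and interference filters, and summarize the labeled peptides by protein.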